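Dear Ines,

How stiff is a gel that has been printed instead of cast? Methacrylated gelatin printed in a bath of supporting particles can be over tenfold softer than its casting, probably because trapped particles melt and leave holes. Modest corrections to the cast value fall far short. Numbers from a familiar preparation make an unfamiliar one seem more like it than it is.

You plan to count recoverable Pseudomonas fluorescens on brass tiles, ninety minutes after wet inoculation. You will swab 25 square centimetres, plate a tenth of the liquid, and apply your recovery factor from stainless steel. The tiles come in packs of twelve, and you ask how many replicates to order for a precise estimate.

Before choosing a number, notice that every replicate will inherit a factor obtained on another material. Repetition narrows scatter but leaves a shared bias untouched. Steel is your casting and brass your print. Since brass contains copper, I suspect that you would overrate recovery and obtain a precise underestimate. The match is imperfect, because your trouble would lie in the measurement itself, so you need a second method as well as the real material.

On copper, contact films often give 100–1,000 times more colonies than swabs, against near equality on steel. Probably, injured cells revive on gel but are killed by collection into liquid. That factor cannot be assumed for your alloy and organism. Pilot hydrated Petrifilm and swabs on separate, equal areas of brass and steel, plating all the liquid. For each metal, subtract mean log10 swab counts from mean log10 contact counts. If brass shows the larger gap, drop the steel factor and base your order on the scatter among contact counts.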